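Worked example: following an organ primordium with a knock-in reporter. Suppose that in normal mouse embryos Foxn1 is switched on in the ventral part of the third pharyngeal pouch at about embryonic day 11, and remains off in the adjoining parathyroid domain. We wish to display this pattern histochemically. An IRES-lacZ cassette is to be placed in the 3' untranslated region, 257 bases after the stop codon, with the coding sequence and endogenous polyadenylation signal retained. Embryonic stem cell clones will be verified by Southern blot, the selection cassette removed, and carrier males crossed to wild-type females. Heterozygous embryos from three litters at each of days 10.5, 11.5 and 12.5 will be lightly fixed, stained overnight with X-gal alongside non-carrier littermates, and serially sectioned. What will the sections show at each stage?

Let's start with what else the cassette might do. It could destabilise Foxn1 mRNA or reduce translation, but the coding sequence and polyadenylation signal remain, and the selection cassette is gone. Our embryos also have one untouched allele, which suffices to form a thymic primordium, and initial Foxn1 activation doesn't require Foxn1 protein. We would need a severe loss of transcript to erase an overnight stain, which is unlikely.

Then we take the handling. Fixative can inactivate β-galactosidase, but light fixation preserves it. X-gal penetrates older embryos less well, so opening the day 12.5 trunk is sensible. Overnight incubation can reveal endogenous galactosidase, but this is slight at these stages and the non-carriers expose it. The indigo product stays local and survives sectioning if we keep solvent clearing brief. None of this should move the boundary.

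So we expect no specific staining at day 10.5. At day 11.5, we should see blue epithelium in the ventral third pouch, perhaps faint in the youngest embryos, beside an unstained dorsal parathyroid domain. At day 12.5, the thymic primordium should be larger and more strongly blue, with the parathyroid still negative. Non-carriers should show no such pattern.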